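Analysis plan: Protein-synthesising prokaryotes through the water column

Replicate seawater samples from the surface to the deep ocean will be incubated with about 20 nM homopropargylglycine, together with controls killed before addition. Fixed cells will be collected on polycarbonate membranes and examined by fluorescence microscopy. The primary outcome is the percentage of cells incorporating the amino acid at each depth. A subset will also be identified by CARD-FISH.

All wedges will be clicked with picolyl azide before any embedding, and cells will be transferred to gelatine for imaging. Conventional processing could exaggerate a decline with depth by concealing weakly labelled cells. Prior embedding approximately doubles background, standard azide roughly halves detection, and membranes give about triple the background of glass.

The reaction will use 300 µl of fresh copper mixture with 5–10 µM dye for 30 minutes in darkness at room temperature. After washing and drying, wedges intended for CARD-FISH will be embedded in 0.1% agarose and hybridised. Wedges will then be dried face down on slides coated with 3% gelatine and peeled off.

The outcome will be 100 × double-stained cells / DAPI-stained cells, from at least 800 cells per replicate at one unsaturated exposure. The threshold will leave under 2% of killed cells positive.

Because supporting data are sparse, a pilot will check cell and signal retention through hybridisation and transfer. Unexpectedly low percentages will prompt checks of background and reagents before interpretation. Values from below 2000 m will be reported as probable underestimates.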